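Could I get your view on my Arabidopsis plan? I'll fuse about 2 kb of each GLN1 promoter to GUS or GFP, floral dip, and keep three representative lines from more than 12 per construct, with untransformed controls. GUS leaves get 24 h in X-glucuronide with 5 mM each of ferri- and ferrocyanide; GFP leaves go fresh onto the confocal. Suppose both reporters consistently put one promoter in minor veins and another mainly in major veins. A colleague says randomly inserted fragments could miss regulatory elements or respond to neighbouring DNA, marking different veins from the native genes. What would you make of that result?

If this vein assignment proved wrong despite clean controls, the fault would lie in something that untransformed plants cannot reveal. Neighbouring DNA is one candidate, since an insertion can alter expression strength or capture an enhancer. However, independent lines carry different insertions. Position effects would have to impose the same vein preference repeatedly, with both reporters, and a different preference for the other promoter. That is very unlikely, provided the three retained lines reflect the larger set.

A missing regulatory element is harder to exclude, because every GUS and GFP line would share the omission. Arabidopsis has a compact genome, though, and 2 kb upstream usually captures the main tissue specificity, although intronic and distal elements sometimes matter. To overturn this result, the omitted sequence would have to change the preferred vein order, rather than merely alter expression strength. Nothing described suggests that, and two distinct, reproducible vascular patterns are plausible for cytosolic glutamine synthetase genes.

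Detection could also mislead, since GUS intermediates diffuse and thick veins are harder to image. The 5 mM ferri- and ferrocyanide restrict diffusion, while GFP needs no substrate. A shared bias would also struggle to produce opposite patterns for two promoters in comparable leaves.

The result should be accepted as good evidence that the promoters are preferentially active in different vein orders, most likely reflecting native transcription. The plan can proceed as written, reporting the fragment boundaries and how many lines showed each pattern. In situ hybridization or genomic fusions would extend the claim to native transcripts or proteins, but are unnecessary for the promoter conclusion.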